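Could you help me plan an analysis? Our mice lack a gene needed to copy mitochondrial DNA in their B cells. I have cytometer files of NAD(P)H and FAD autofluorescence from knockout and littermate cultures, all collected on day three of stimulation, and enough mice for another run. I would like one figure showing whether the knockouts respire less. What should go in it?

First, rerun with oligomycin, titrated around 10 µM, and plot NAD(P)H from baseline to plateau. Respiring cells show a rise, while deficient ones hardly change. Include resting cells of both genotypes, and equilibrate everything for 45–60 minutes with and without glucose.

Your existing files could mislead you. Sudden inhibition lowers FAD/(NAD(P)H+FAD), but chronic mutants can miss the activation-driven NAD(P)H gain and score higher while respiring less. A high ratio that oligomycin barely shifts therefore suggests impairment. Findings vary between labs, so check yours against oxygen consumption.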